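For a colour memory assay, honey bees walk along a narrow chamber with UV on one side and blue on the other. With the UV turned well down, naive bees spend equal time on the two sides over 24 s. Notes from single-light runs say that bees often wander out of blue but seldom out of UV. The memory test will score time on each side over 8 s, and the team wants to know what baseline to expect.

The telling detail is that bees seldom leave UV, yet it collects only half the time. Ignoring switching, time equals the fraction entering, p, multiplied by the mean stay, d. The match thus implies pUV/pBlue = dBlue/dUV. Longer UV stays have been offset by dimming it until fewer bees go there first, perhaps only a third.

Now cut the trial to 8 s. Long stays are truncated, the two values of d become more alike, and time mostly follows entry. Naive bees should therefore favour blue, since UV has too little time to catch up. This model is only a rough guide, so check it by rescoring the first 8 s, counting first entries, and plotting occupancy every second. Look for an early blue lead that UV later overtakes.

Then run 8 s trials at several intensity ratios. Fit the time index (tUV − tBlue)/(tUV + tBlue) against log ratio and take its zero. Confirm that fresh bees give a confidence interval within a preset margin, and use controls with matched light exposure as the baseline.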